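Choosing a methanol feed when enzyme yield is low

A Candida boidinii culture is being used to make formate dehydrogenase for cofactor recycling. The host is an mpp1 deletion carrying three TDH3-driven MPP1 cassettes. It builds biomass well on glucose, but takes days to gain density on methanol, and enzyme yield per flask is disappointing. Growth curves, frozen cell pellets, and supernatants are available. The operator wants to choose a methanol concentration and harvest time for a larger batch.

Check the host's activator supply before adjusting the feed. Methanol strongly induces native MPP1, whereas TDH3-driven supply can dwindle after the switch. Expect no methanol growth from one cassette and slow growth even from three. A shortage weakens both alcohol oxidase, which makes formaldehyde, and dihydroxyacetone synthase (DAS), which consumes it. Settings fitted to these curves would carry that defect into the larger batch.

1. Set up a dosage comparison. Run confirmed one-, two-, and three-copy strains beside the deletion restored with MPP1 under its own promoter.
2. Collect RNA on glucose and after each of the first four hours on methanol. Quantify MPP1, alcohol oxidase, DAS, and FLD1 against ACT1, calibrating all strains to the restored control on glucose. Look for a gap opening after the first hour.
3. Expose cells to 0, 0.01, 0.1, and 1% methanol for two to three hours and measure the transcripts again. Alcohol oxidase and DAS normally peak at about 0.1%. A strain can grow and still lack this response.
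4. Continue growth measurements for several days, using a trial run to schedule each strain's samples.
5. Test the matching supernatants for formaldehyde. Add an equal volume of Nash reagent, leave for 30 minutes at 30°C, and read at 410 nm against 0.04–0.2 mM standards, diluting high samples. A transient rise is expected. Lingering formaldehyde suggests imbalance, while none in a stalled culture suggests little oxidation.
6. Keep the fewest copies that equal the control in growth and clearance. If none qualifies, or you intend to regulate expression through methanol concentration, return to the native promoter. Avoid adding spare native-promoter copies untested, since excess Mpp1 can lower target expression and raise formaldehyde.
7. Optimize feed and harvest time by measuring enzyme activity in the chosen host.

The evidence covers only a few batch-grown strains, and formaldehyde has not been proven to cause the slow growth. Recheck growth and clearance under your intended feed before scaling up.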